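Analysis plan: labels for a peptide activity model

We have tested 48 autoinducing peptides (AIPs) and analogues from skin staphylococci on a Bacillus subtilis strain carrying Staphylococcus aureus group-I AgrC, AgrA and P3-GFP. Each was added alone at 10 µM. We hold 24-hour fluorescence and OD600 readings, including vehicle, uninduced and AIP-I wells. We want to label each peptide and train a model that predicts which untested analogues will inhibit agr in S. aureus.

Training will wait until the labels are validated. In B. subtilis, some native-host inhibitors activate when added alone, and AIP-III can give roughly 70% of the cognate response. Labelling by signal alone could therefore teach the model that useful inhibitors are activators.

1. We will calculate F as blank-corrected fluorescence per OD600, and activation as (F_sample − F_vehicle)/(F_AIP-I − F_vehicle), retaining negative values.
2. We will check the assay window, which basal AgrA activity can compress to about twofold. If background is high, we will examine an AgrA-only strain and titrate the inducer, rechecking growth and inhibitor responses.
3. We will run AIP-II and AIP-III alone to see how known inhibitors score.
4. We will titrate every peptide against fixed AIP-I. Those that raise signal alone but lower it in competition will be recorded as partial agonists in B. subtilis and possible native inhibitors.
5. We will confirm training labels in an S. aureus reporter, starting with apparent activators.

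Most directions should hold, but the supporting evidence covers few peptides. Unconfirmed labels will remain provisional, and B. subtilis response sizes will not be used as native values.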